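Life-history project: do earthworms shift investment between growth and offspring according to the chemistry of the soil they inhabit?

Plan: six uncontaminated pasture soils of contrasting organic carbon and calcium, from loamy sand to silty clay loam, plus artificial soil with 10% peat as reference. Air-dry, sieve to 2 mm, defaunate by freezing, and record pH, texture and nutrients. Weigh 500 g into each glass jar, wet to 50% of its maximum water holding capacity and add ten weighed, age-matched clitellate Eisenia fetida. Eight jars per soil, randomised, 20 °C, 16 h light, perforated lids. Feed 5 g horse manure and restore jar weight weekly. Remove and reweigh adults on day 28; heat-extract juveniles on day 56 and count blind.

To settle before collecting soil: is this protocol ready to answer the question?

Much depends on what a worm in these jars actually lives in. Eisenia fetida is a compost and litter species. Given horse manure every week, it is likely to gather at that food, eat mostly manure and lay many cocoons nearby. It still contacts the soil, which can suffice for toxicity testing, but your uncontaminated soils differ more subtly. Identical rich food could supply both carbon and calcium, masking the contrasts you selected. Similar growth and reproduction would then say little about worms that depend on soil.

The worm also experiences water through how tightly the soil holds it. At half of maximum holding capacity, loamy sand may offer readily available water while silty clay loam holds it under much greater suction. A worm losing water through its skin feeds less, weighs less and produces fewer cocoons, and those cocoons face the same conditions. Restoring jar weight preserves this difference. Since texture often tracks carbon and calcium, water stress could pass for a chemical effect on allocation.

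Drying and freezing will cause a nutrient flush on rewetting, but this should subside and is a lesser concern for soils handled alike. Removing adults on day 28 sensibly fixes the laying period. Juvenile counts combine fecundity with hatching and survival, so they describe successful offspring, which is acceptable if reported that way. Clitellate adults grow slowly, but can still gain or lose measurable mass.

I would make two changes before collecting soil. Use a soil-feeding species such as Aporrectodea caliginosa, with husbandry to suit it: roughly 15 °C, fewer worms per jar, a small ration mixed through the soil, weighing with emptied guts and longer cocoon incubation. Then wet every soil to a common matric potential, roughly minus 10 kilopascals, using its own retention curve. I am fairly confident that the present protocol risks masking chemical effects and confusing them with moisture, although even the revised comparison will show association with chemistry rather than prove causation.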